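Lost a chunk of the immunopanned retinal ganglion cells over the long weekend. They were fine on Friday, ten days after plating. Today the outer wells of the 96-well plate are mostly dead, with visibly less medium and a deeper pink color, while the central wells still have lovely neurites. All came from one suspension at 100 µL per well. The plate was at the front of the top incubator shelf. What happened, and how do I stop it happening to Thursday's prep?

This is almost certainly evaporation. The outer wells lost water over the weekend, concentrating the salts until the neurons died. The deeper pink fits concentrated phenol red and more alkaline medium, and the healthy center argues against a bad prep. The front of the shelf gets dry air at every door opening, and a low water pan would make it worse.

For Thursday, I'd make these changes:

- Plate only the inner 60 wells and fill the outer 36 with 200 to 300 µL of sterile water or PBS, topping up weekly. If you need all 96, use a plate with a water moat.
- Increase the medium to 150 to 200 µL per well, keeping the cell number the same.
- Fill the water pan, check the door seal, and put the plate at the back of a middle shelf, ideally in a quiet incubator.
- Change half the medium about every three days, including just before a weekend, using warm, equilibrated medium with fresh trophic factors and forskolin. Pipette gently against the wall, as RGCs detach easily.

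You can test the setup before then by leaving a cell-free plate in the new position and weighing it daily. Each milligram lost is a microliter, and I'd aim for under about 5% loss between feeds. If it still dries, stand it in a loosely covered box with a dish of sterile water, or use a membrane lid designed to limit evaporation. If full wells also turn pink or purple, check the CO2 with an independent meter.

For the current plate, measure the remaining volume in a few outer and central wells. Give the survivors a gentle half change today, and another tomorrow if they have lost much volume, so osmolality falls gradually. Fill the dead wells with water and move the plate back. I'd exclude the second ring from survival or neurite measurements if it has also lost volume, since those cells may be stressed despite looking good.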